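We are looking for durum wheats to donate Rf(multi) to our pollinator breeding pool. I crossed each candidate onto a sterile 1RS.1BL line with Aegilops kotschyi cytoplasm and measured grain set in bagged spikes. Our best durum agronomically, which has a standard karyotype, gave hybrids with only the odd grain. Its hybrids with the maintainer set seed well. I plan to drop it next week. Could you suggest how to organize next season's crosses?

What catches my eye is that your best durum has an intact 1BS and has been judged on its F1 alone. In this cytoplasm, a nearly barren F1 can carry a restorer that works normally after backcrossing, with no increase in copy number. Good set in the maintainer cross points to a cytoplasmic effect but does not establish a poor allele.

Keep the durum, and make your first cross next season its sterile F1, as female, by the 1RS.1BL maintainer. Use chromosome banding to find offspring with one 1B and one 1RS.1BL. If your tester is hexaploid, check chromosome numbers too, because aneuploidy also lowers fertility. Bag the selected plants and score each against a proven single-dose restorer, including the tester and wheat-cytoplasm checks in the planting.

Roughly 2 seeds per spikelet means you have a usable donor. Call it nonrestoring only if sterility survives repeated backcrossing and a second tester. Experience here is sparse and may not extend to every durum, so also test directly any hybrid you intend to produce.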